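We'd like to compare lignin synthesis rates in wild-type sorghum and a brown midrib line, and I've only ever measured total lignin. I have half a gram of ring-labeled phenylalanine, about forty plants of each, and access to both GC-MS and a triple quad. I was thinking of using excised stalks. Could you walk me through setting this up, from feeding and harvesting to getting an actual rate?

I'd feed excised internodes for a short time course, measuring labeled lignin by thioacidolysis and GC-MS, and precursor enrichment on the triple quad. I'm assuming your label is ring carbon-13, which adds six mass units.

Use six plants per line for a pilot, choosing the same internode just finishing elongation and matching developmental stage. Cut 3 to 5 cm segments under water from a fixed position, since lignification varies steeply along an internode. Stand them in 2 to 5 mL of labeled phenylalanine in 10 mM MES, pH 5.8, with 1% sucrose at 25 °C. Try 0.2 and 1 mM and choose the lowest that labels well, because extra precursor can raise flux. Eighty 5 mL feeds at 1 mM use only about 70 mg. If penetration is poor, use leafy stalks so transpiration pulls label in.

Good uptake doesn't guarantee even labeling. In Arabidopsis stems, free label drops steeply above the basal 2 cm, probably because lignifying tissue consumes it on the way up. Sorghum may differ, so measure labeled and unlabeled phenylalanine in consecutive 1 cm slices in the pilot. Pick one zone that labels well in both lines, probably near the base.

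For the main run, harvest five plants per line at 0, 3, 6, 12 and 24 hours. Rinse and trim only a thin slice from the cut ends, to keep the best labeled tissue. Freeze your chosen zone in liquid nitrogen and grind. Extract with 80% methanol and keep this for measuring phenylalanine and hydroxycinnamate enrichment. Wash the residue thoroughly with ethanol, water and acetone, then dry and weigh it. Run thioacidolysis on 5 to 10 mg with an internal standard, monitoring m/z 269 and 275 for G units and 299 and 305 for S.

Plot labeled monomer per gram of wall against time, and divide the linear slope by fractional precursor enrichment. For example, 0.2 µmol/g/h at 25% enrichment gives 0.8 µmol/g/h. Call this an apparent rate, since bulk phenylalanine may not represent the pool supplying lignin.

Two things could bias the comparison. Grasses also make lignin from tyrosine, so use soluble p-coumarate enrichment as a cross-check that covers both routes. Thioacidolysis also releases only ether-linked units, and brown midrib mutations can change that fraction. Measure monomer yield per milligram of total lignin in each line, and divide your rate by it to estimate milligrams of lignin made per gram per hour.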